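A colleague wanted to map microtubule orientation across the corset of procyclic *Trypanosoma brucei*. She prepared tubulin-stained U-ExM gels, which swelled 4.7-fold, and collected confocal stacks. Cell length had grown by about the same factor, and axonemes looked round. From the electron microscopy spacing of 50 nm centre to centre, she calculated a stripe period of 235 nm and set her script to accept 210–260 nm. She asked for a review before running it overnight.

The window needs changing, because it will probably exclude the microtubule signal. In gels like hers, corset microtubules lie about 300 nm apart, an apparent sixfold expansion. Her checks cannot reveal this. Structures within one cell can expand by different amounts, probably because their composition differs, so neither cell length nor the axoneme calibrates the corset.

She should measure the period first, as follows.

1. Select about ten patches close to the coverslip, with microtubules parallel to the image plane. Confocal stacks will do, given a pinhole near 0.4 Airy units, 50–100 nm pixels and 100 nm z-steps.
2. Make an average-intensity projection of just the planes holding that layer.
3. Take each patch's two-dimensional Fourier transform and search perpendicular to the microtubules over 0.8–2 times the prediction, here about 190–470 nm. This broad search matters most, since it lets an unexpected peak appear.
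4. Note the limits of each dominant band, using period = 1/frequency.
5. Inverse-transform the band alone, which should restore the stripes. Then inverse-transform everything else, which should largely lack them.
6. Centre the script's window on the measured mean, wide enough to cover the differences between patches. A reasonable start is 300 nm (3.3 cycles/µm), allowing roughly 240–380 nm.
7. Report the apparent local factor, measured period divided by 50 nm, beside the gel factor. Dividing corset distances by 4.7 will not reliably give native dimensions.

She should also prepare every sample alike. Live cells flatten when adhered to glass, which could alter spacing, while fixation in solution largely keeps their shape. Concentrated sucrose used for index matching shrinks gels by about 10%.

The 300 nm figure has limited support from one protocol, so her own patches should decide the window. Shrinkage in the electron microscopy reference might explain part of the sixfold factor, but it would not move the peak in her images.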